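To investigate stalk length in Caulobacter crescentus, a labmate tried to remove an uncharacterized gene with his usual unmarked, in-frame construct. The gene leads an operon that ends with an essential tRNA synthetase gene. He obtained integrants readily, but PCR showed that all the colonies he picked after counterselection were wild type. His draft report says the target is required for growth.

Try a resistance cassette transcribed in the operon's direction before making that claim. Replace the target with a marker carrying its own promoter and no terminator, preserve the next gene's translation start signals, counterselect with the antibiotic present, and leave the marker in.

His deletion may have deprived cells of the synthetase by removing an internal promoter or destabilizing the message. A verified replacement would show that the target is dispensable. The approach is extrapolated from one Pseudomonas locus, so he should compare synthetase transcript levels with wild type.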